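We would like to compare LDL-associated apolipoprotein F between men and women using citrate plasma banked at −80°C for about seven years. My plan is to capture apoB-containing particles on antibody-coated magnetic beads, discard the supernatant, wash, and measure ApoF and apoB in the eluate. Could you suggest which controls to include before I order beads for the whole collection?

Your most important control is for sample age. When human plasma spends years at −80°C, very little ApoF remains with LDL on gel filtration, and a new peak appears around 96 kDa. This is probably ApoF that has left the particle, in which case you would discard it with the supernatant. The effect is known from Superose 6 columns, so check before trusting beads.

Fractionate one of your oldest samples and a fresh citrate sample by gel filtration, avoiding hypertriglyceridemic donors. Identify LDL by cholesterol and 96 kDa with standards, then measure ApoF from ahead of LDL to beyond albumin. Clearly measurable LDL ApoF with no new peak would favor continuing with beads.

I expect you will instead see the extra peak in only the banked sample. In that event, use gel filtration for the collection and calculate (LDL-peak ApoF + 96 kDa-peak ApoF) ÷ apoB in the whole LDL peak, all in moles. Match storage times between the sexes and call the ratio an estimate, as it may differ from the original value.

Hold the bead order until you have both profiles.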